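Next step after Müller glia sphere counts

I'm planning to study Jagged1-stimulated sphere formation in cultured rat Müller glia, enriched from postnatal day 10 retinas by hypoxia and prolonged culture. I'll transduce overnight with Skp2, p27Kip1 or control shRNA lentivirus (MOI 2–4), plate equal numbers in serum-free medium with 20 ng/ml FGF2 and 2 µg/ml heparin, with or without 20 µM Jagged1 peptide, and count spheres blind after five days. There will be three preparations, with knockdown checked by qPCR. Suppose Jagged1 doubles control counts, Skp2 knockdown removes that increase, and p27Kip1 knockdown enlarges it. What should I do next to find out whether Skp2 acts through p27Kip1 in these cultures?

Let's draw the proposed chain: Jagged1 raises Skp2 activity, Skp2 marks p27Kip1 for destruction, and cells divide. Our counts fit that, but would also fit two independent regulators, so we need to ask whether Skp2 still matters once p27Kip1 is depleted.

Two things could blur that test. With two viruses at MOI 2–4, some cells will receive only one, and cells with only p27Kip1 knockdown could form spheres that resemble rescue. We can avoid this with a dual-hairpin vector or two selectable markers. Also, Skp2 controls p27Kip1 protein turnover, so qPCR alone won't show the link.

Our next experiment is therefore double knockdown alongside both singles and the control, each with and without Jagged1, at matched total virus. We should blot for both proteins and measure EdU incorporation to confirm that sphere counts reflect division. If the chain is right, Jagged1 will lower p27Kip1 protein, Skp2 knockdown will prevent that fall, and double knockdown will restore spheres to near the level of p27Kip1 knockdown alone. If Skp2 knockdown still cuts counts by the same proportion despite thorough p27Kip1 depletion, it acts through something else. Partial rescue would suggest residual p27Kip1 or additional targets.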